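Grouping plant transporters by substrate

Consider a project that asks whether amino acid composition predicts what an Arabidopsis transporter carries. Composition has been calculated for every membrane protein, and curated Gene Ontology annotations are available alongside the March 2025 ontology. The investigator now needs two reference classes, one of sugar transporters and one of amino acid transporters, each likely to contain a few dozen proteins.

A class drawn from an ontology depends on two kinds of statement: proteins have functions, and functions are subtypes of other functions. Filtering for curated evidence addresses only the first kind. The second must be checked by reading.

Begin with a membership rule, such as "the protein moves an amino acid across a membrane." List the root and its is_a descendants, and compare the definition of every term that contributes proteins with that rule. Where one fails, follow its ancestry to the incorrect link and remove the whole misplaced branch.

The 2025-03-16 release illustrates the need. It files glutamate-gated ion channels (GO:0004970) beneath amino acid transmembrane transporter activity (GO:0015171), which can bring plant glutamate receptor-like channels into the class. Being opened by an amino acid does not amount to carrying it.

Collect proteins only after pruning, using direct annotations, because propagated tables may already contain the error. One valid annotation suffices for membership. Finally, inspect the families and domains represented.

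How often such links occur is not established. If every contributing term in your release fits the rule, nothing needs pruning.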